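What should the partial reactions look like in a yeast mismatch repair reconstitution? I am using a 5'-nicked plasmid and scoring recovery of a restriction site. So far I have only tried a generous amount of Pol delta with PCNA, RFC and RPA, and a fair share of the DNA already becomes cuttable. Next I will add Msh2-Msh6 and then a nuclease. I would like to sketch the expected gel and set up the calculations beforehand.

Draw a signal that falls and then recovers. Your present product most likely comes from Pol delta displacing the nicked strand past the mispair. It is natural to carry that background across every lane, but Msh2-Msh6 suppresses displacement through its interaction with PCNA. Yield can stay near zero until you supply Exo1 or Rad27.

First, divide moles of Msh2-Msh6 by moles of PCNA trimer. At around 1.3, expect almost nothing without nuclease, and at around 0.4 to 0.8, expect partial inhibition. These guides apply to purified yeast proteins on a CC mispair, so titrate your own system. A starting recipe is 100 ng DNA, 20 fmol Pol delta, 290 fmol PCNA and about 380 fmol Msh2-Msh6 in 10 µL, with your RFC and RPA.

Second, run four tubes: your present mix, that mix plus Msh2-Msh6, plus nuclease, and plus both. Try about 1 fmol Exo1 or 5 pmol Rad27. Measure each yield, because the first and last need not match.

Third, look at band positions. Displacement leaves one fragment slowed by a flap and the other normal, whereas mature repair gives both expected sizes. Report total cut DNA and mature product separately. Rad27 without Msh2-Msh6 can give a mixture, or mature product at high doses, so correct sizes alone do not prove mismatch-directed repair.

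Fourth, calculate nuclease activity as the complete reaction minus the Msh2-Msh6 reaction without nuclease. Subtracting your present signal would remove background that is largely gone. You do not need to lower Pol delta.

Finally, verify the empty lane by adding PCNA or reducing Msh2-Msh6, either of which should bring product back. Suppression does not require mispair binding, so test recognition separately with a mispair-binding mutant in the complete reaction. It should fail to support Rad27-coupled repair.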